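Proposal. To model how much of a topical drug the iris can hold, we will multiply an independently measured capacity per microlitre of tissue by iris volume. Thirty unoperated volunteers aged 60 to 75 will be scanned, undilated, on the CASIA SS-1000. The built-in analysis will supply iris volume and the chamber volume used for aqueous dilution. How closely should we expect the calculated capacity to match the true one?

Review. A computer-drawn boundary is being used here as an absolute multiplier. When parts of a structure have little contrast, automatic tracing tends to leave them out, and the same fractional loss passes into every product calculated from it.

The poorly seen parts are the iris root and pupil margin, probably owing to pigment attenuation and to blending with the lens. The root is especially costly, since an area far from the scan axis sweeps out a large ring. The model would understate the drug that the iris can store, and the shortfall might later be blamed on the binding measurements.

Expect iris volume, and hence capacity, to be about 7-10% low from this source alone, even with excellent images. The chamber will be only about 1% high, which hardly affects dilution. Please have every slice corrected to the ciliary body junction, pupil margin and outer border of the posterior pigment epithelium, then checked by a second reader before recomputing. Failing that, and provided that the software is comparable, add 3-3.5 µL per iris, call it an estimate, and run the model across additions of 0-8 µL.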